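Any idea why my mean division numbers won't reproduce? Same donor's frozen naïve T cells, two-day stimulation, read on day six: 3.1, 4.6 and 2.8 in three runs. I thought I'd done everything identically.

My best bet is that the cells keep getting a variable signal after day two, mainly from their own IL-2. Small differences in density or washing change how much accumulates, and four days is long enough to turn that into an extra division or two. I'd check these in order:

1. IL-2 levels differ. Wash twice, recount and replate at a fixed low density, such as 10,000 cells per 200 µl. To measure only what the stimulation programmed, add 5 µg/ml anti-IL-2 (MQ1-17H12) and 1 µg/ml anti-CD25 (basiliximab), plus 31.6 U/ml IL-2. Blocked cells otherwise tend to die, making late means unreliable, and with CD25 blocked this dose supports survival with little or no extra division. Check against blockade alone and lower the dose if division rises. IL-7 at 1 to 5 ng/ml is a fallback, though it can add some division. If IL-2-driven division is acceptable, skip the blockers and give every well 100 IU/ml IL-2.

2. The stimulus varies or carries over. Beads settle quickly and hide in clumps, so vortex before dispensing, break up clusters at removal and use the magnet twice. With coated antibody, move cells to fresh wells. Keep the duration within an hour between runs.

3. The thaws differ. Use a fixed rest, set the bead ratio from the live count afterwards and check naïve purity, since a few memory cells can skew the result. Keep to one bleed and serum lot.

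4. The analysis exaggerates the spread. A simple average overweights cells that divided most. Divide the count in each generation i by 2^i before averaging, and anchor generation zero with unstimulated labelled cells.

Reanalyse your existing files first, as that costs nothing, and see whether the 4.6 run stands out in viability or yield. Then thaw three vials, stimulate them independently and split each into your usual medium, blockade with and without IL-2, and excess IL-2 alone. If the vials agree only when IL-2 is controlled, you have your cause. If they differ throughout, compare CD25 and cell size at day two to check activation. If they agree everywhere, suspect timing or reagents between runs, and keep key comparisons within one experiment.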